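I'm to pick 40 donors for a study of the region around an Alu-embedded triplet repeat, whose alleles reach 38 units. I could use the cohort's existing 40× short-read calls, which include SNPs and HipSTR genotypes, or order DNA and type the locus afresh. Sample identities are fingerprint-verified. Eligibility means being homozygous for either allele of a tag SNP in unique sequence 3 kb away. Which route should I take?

Sample swaps are the obvious fear with inherited data, but the fingerprinting settles that. I also notice a tract nearly as long as a read. Few reads cross such tracts, which is probably why longer normal alleles at this kind of locus can go missing, leaving false homozygotes. To compare lengths, I'd need long-read amplicons from everyone.

Some of these HipSTR genotypes may well be wrong, then, but none enters my decision. The homozygosity I need is at a single base in unique sequence, covered by different reads whatever the repeat's length. I'll use the existing SNP calls, apply the ordinary quality filters, and pick the 40 donors.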